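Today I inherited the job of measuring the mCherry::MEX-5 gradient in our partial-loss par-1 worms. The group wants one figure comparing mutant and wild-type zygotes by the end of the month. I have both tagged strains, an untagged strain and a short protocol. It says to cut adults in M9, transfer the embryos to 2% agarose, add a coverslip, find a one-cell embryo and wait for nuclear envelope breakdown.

The word "wait" bothers me. A very young embryo would build its polarity while squashed, and a weak mutant may do that inconsistently. Wild type mostly shrugs it off, so treating the two alike cancels nothing. I need embryos that did this work inside the mother.

That means I must know the stage when the glass goes down. I will ready the scope first, log that time, and stage right away in brightfield, noting the lag. My minimum for either strain is a maternal pronucleus already migrating. Two pronuclei just sitting there fail, as does anything I cannot call. I will decide before seeing mCherry, and an unsuitable slide means new worms.

I will measure only midplanes at envelope breakdown, using a wide stripe scaled to length. My ratio is anterior over posterior, from fixed windows, each minus untagged background.

Then I will plot ratio against mounting stage. If my youngest mutants stand out, I will delay the cutoff for everyone and repeat. The precedent is only one allele, so I should compare some early mounts before claiming that ours is affected.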